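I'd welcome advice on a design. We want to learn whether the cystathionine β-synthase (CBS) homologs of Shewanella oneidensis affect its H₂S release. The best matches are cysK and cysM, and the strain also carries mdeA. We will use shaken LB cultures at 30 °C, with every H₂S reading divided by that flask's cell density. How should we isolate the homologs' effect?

The usual worry is that a treatment will change the number of cells, but your density correction already covers that.

The harder problem is singling out members of an enzyme family whose relatives do different jobs. A chemical blocker recognizes shared chemistry, so it may also stop a relative that pushes the readout the opposite way. Inhibitors of the cell-cycle kinase CDK4 can behave like this: proliferation proteins fall at moderate doses and then rebound at high ones, probably because related kinases are hit and cells arrest at a later stage.

The obvious choice for you would be the CBS inhibitor aminooxyacetate (AOAA), which attacks pyridoxal phosphate. Your matches use that cofactor, but they are cysteine synthases, which combine sulfide with O-acetylserine. With MdeA still producing, you would get an increase, and might decide that a CBS somehow represses sulfide synthesis.

Unlike the kinase rebound, this needs no high dose. Just 50 μM AOAA raises H₂S in LB, most likely by preventing CysK from consuming it. Build the design around separate cysK and cysM deletions, each with a complemented strain. Expect losing cysK to raise H₂S, and restoring it to undo the rise. Expose 2% lead acetate strips for about 20 hours, keeping controls pale enough to reveal an increase, and quantify with methylene blue. Finally, test 50 μM AOAA on the parent and the cysK mutant, where it should add little if CysK is its target.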